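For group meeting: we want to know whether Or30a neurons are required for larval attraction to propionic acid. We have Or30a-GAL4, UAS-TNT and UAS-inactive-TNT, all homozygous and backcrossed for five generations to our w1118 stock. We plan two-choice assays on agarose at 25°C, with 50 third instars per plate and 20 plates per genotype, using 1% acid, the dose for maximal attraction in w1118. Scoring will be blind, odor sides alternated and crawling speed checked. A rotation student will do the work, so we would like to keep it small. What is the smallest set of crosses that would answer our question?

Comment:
The tempting design is two crosses, with Or30a-GAL4 mated to active TNT and to inactive TNT. Both sets of larvae would carry one driver and one effector, and because the parents are homozygous, our student would have no sorting to do. We need to decide whether lost attraction in that comparison could only mean that Or30a neurons had been silenced.

General background is a small worry after five backcrosses, although each insertion keeps its flanking DNA. The harder point is that UAS constructs can express weakly without GAL4, depending on where they sit. Stray inactive protein should do nothing, whereas stray active light chain cleaves synaptobrevin wherever it appears. Our experimental larvae could therefore have impaired smell or steering because of the TNT insertion alone, and the inactive line would never reveal it. Normal crawling speed would not settle this, since a larva can move well and navigate badly. We need the active insertion without the driver, at the same single copy.

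Do we also need the driver alone, or inactive TNT alone? The driver with inactive TNT already contains both, so if those larvae are robustly attracted, neither component explains a defect. Blind scoring and alternating sides cover observer and position bias, and twenty plates, each counted as one replicate, should reveal a substantial loss. The dose does limit a negative result, because other receptors may sustain attraction at 1% even if Or30a neurons matter at lower concentrations. That affects our wording without requiring another genotype.

So we will set up three crosses: Or30a-GAL4 with UAS-TNT, Or30a-GAL4 with UAS-inactive-TNT, and w1118 with UAS-TNT. We will take the mothers from the UAS stocks throughout, so any maternal TNT effect is shared with the driverless control. We will call the neurons required for normal attraction at 1% only if the first genotype falls below both others. Leakiness is just a risk, but we are confident this is the smallest set that covers it.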